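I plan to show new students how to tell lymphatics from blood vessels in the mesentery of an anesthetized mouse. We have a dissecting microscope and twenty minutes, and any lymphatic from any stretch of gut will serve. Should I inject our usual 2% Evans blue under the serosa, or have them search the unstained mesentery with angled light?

With the dye, you would be judging a pathway by where a label goes. That can mislead when the label wanders from its starting point, because it then enters neighbouring pathways, which all get credited to one source. Evans blue at 2% does this in mouse gut, as does Chicago blue. Matching a segment to its node therefore calls for Chinese calligraphy ink, which stays local and drains, whereas India ink and graphite merely stay local.

But the error arises only if you say where a vessel's lymph came from, and any lymphatic will do for your class. One filled from the adjoining segment teaches just as well.

Use the Evans blue, since unstained lymphatics are hard for beginners to spot. Lay out the mesentery, raise a small subserosal pocket, and let them watch the vessels fill over the next few minutes.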